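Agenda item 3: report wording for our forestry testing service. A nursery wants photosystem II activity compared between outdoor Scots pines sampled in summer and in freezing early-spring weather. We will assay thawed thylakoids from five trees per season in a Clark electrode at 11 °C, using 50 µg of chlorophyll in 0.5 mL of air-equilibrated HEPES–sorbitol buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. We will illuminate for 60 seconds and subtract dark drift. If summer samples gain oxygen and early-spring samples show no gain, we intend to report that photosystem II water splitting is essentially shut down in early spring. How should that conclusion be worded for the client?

A Clark electrode measures the oxygen in the chamber, so its slope is production minus consumption. A flat trace could mean that nothing is being made, or that oxygen is being used as quickly as it appears. Subtracting dark drift removes consumption that continues in darkness, including the electrode's own, but it cannot remove consumption that the light switches on.

Is there a reason to expect that in early spring? Pines in freezing sunshine absorb light while carbon fixation is nearly stopped, so they need other outlets for electrons. Oxygen is one, through direct reduction at photosystem I and through flavodiiron proteins, which conifers possess. If electrons taken from water return to oxygen and make water again, the net change is zero even though photosystem II is working. Air-equilibrated buffer supplies plenty of oxygen for this.

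The quinone and ferricyanide are meant to intercept those electrons, and washing thylakoids can remove soluble components, so this explanation is not assured. However, nothing in the assay blocks onward transfer to photosystem I or shows that interception is complete. Overwintering pines also really do lose photosystem II activity, and a modest uptake could hide what remains. The summer samples cannot settle this, because uptake may itself be seasonal.

The other worries matter less. Oxygen gain in summer shows that the reagents, 11 °C and 60 seconds are adequate, and argues against thawing destroying activity generally. Five trees per season can support a large contrast, although replication cannot separate production from consumption.

Write: “Under our assay conditions, summer thylakoids showed net oxygen evolution, whereas early-spring thylakoids showed none detectable. This is consistent with reduced photosystem II activity, but does not establish that water splitting has stopped, because light-dependent oxygen consumption could mask continuing production.” I am confident in that wording; masking is a real risk, though unproven in these samples.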